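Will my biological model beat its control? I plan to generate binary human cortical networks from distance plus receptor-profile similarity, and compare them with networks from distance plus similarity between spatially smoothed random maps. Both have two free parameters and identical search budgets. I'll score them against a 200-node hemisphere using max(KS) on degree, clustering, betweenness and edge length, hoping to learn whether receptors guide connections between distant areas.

Best answer: Nobody can object that one model has more tuning freedom, since parameters and searches are matched. Consider instead whether the contest is judged where the contestants differ. When a measure is dominated by something two explanations share, they tend to tie, whichever is true.

Both of your models make neighbours similar and favour nearby partners, so both can build plausible local clusters. Don't be surprised if the random maps score just as well. You might then dismiss receptors, or celebrate a narrow win, without having tested your hypothesis about distant areas.

Length-matched errors among short edges cost more in max(KS) than errors among long edges, probably through lost triangles, despite the long edges' greater effect on hub identity. Good scores are therefore earned mostly at short range, and your question needs another measurement. For both models, report recovery of empirical edges longer than 90 mm, and degree rank correlation. Then sort node pairs beyond 60 mm into 10 mm windows, and ask how often each rule's top quartile is really connected. Support for receptors requires beating both the window's connection density and the random maps.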